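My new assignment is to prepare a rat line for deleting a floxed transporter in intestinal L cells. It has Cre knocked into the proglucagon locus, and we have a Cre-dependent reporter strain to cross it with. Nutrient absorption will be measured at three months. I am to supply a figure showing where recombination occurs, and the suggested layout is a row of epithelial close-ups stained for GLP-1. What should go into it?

First I must score the lamina propria in its own right, in three-month-old animals. Epithelial close-ups could show that L cells are labelled while cropping out other targets.

My reason comes from mouse small intestine, where constitutive BAC proglucagon-Cre also marks GLP-1-negative mesenchymal cells in villus cores. Newborn tissue and direct promoter reporters both miss them. That pattern doesn't establish how a knock-in rat behaves, so I need to look at ours.

I'll take duodenum from reporter-bearing littermates with and without Cre. The separate co-stains that are workable in mice give me a starting point: reporter with GLP-1, with vimentin and with α-smooth muscle actin. In mice, the last two each pick out only some labelled stroma, and vimentin also stains some L cells, so I'll weigh position, shape and hormone content together.

Labelled, hormone-negative mesenchymal cells confined to Cre-positive rats would show that our driver reaches stroma. If that stroma expresses the transporter, I'll propose an epithelium-restricted driver as a control. The figure will show whole villi, with both compartments scored.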